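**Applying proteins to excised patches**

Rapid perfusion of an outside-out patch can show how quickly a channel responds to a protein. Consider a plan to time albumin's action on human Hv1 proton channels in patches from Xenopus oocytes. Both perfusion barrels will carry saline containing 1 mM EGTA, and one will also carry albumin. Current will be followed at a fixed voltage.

Choose the saline before timing anything. In HEK293T cells, external EGTA shifts human Hv1 activation by around −40 mV and hides albumin's effect. Oocyte patches need not match, but similar masking would leave little response to time.

Expose a few patches to chelator-free saline, 500 µM fatty-acid-free human albumin, 1 mM EGTA and both together, at equal pH and free magnesium. Where albumin still acts in EGTA, measure against EGTA alone. Where it acts only without chelator, remove EGTA from both barrels and test for metal removal and channel binding.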